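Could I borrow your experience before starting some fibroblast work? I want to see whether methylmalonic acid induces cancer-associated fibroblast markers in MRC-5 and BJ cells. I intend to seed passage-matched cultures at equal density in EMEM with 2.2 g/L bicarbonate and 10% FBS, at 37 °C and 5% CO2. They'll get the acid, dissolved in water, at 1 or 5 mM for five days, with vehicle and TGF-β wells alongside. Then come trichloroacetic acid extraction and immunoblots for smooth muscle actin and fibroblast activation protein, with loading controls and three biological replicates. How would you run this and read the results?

My first thought is that you're adding a free acid, so could the cells respond to the pH change itself? Methylmalonic acid gives up both protons in medium, so 5 mM consumes about 10 mM bicarbonate. Your 2.2 g/L is about 26 mM, leaving 16 mM, and the CO2 formed escapes as the medium equilibrates with the incubator. The pH therefore falls by log(26/16), roughly 0.2 units, from around 7.45 to 7.25. At 1 mM, the fall is only about 0.03.

That leaves both doses within the ordinary range for fibroblast culture, with a shift similar to the drift between feeds. Acid-driven activation would be a serious explanation if the medium sat well below 7, but your buffer is ample for these doses, so I wouldn't redesign around it.

I'd make up the treatment media, let them equilibrate in the incubator, and refresh all wells on the same schedule, every two days or so. Match the water volume across conditions, and seed so that the vehicle wells aren't overgrown by day five. TGF-β at about 2–5 ng/ml is a suitable positive control. Wash off the serum before extraction, then rinse and fully redissolve the precipitates so they load evenly. Run each replicate's conditions on one gel, quantify unsaturated bands against the loading control, and analyse each line separately as fold change over its own vehicle.

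Check TGF-β first, since it tells you whether the cells could respond. If it works and the acid changes nothing, you have no evidence of induction at these doses over five days. If only one marker or line responds, report that narrower result. If both markers rise reproducibly in both lines, especially with a larger rise at 5 mM, conclude that methylmalonic acid induces these cancer-associated fibroblast markers. I'd go ahead as planned.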